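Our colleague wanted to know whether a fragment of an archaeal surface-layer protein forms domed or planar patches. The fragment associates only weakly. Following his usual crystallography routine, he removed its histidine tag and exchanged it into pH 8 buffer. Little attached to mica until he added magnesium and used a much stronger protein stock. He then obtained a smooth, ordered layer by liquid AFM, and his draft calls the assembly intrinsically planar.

The images are suitable for describing lattice packing, but they cannot establish intrinsic planarity. The steps that made the fragment stick may also have drawn it tightly against the mica, and a weakly joined dome could lose its shape that way.

The most useful repeat uses protein with the tag and linker intact, giving it a pliable, positively charged attachment to the negative surface. Provided the fragment tolerates these conditions, he should work at pH 6.5 to increase histidine charge, exclude divalent cations and start with 50–100 ng. Poor binding calls first for pH 6.0 or a small increase in protein. Once islands develop, usually within an hour, he should measure their profiles against bare mica. A layer slightly taller than the fragment supports tethering, and smooth relief well under one molecular thickness favors bending over stacking.

This behavior is known from bacterial microcompartment proteins and may not carry over to his fragment. He can test any doming by changing the linker. Meanwhile, the draft should say only that the directly adsorbed layer is planar.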